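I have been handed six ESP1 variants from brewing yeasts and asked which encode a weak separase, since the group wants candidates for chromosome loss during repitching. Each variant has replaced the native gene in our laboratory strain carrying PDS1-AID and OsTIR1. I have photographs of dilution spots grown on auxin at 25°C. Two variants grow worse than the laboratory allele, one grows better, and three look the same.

Ordinarily I would call the sickest strains weak, but that treats depleted securin as absent. Leftover securin may activate separase without restraining it, leaving cells sick from excess activity. So I will first give the parent strain centromeric wild-type ESP1 or empty vector and spot both on auxin. If extra ESP1 hurts, my weak candidate is the good grower, and the two poor growers are overactive. If it helps or does nothing, I cannot rank them that way. This logic rests on phosphosite alleles in one background, so my brewing variants also need their anaphase timing checked.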